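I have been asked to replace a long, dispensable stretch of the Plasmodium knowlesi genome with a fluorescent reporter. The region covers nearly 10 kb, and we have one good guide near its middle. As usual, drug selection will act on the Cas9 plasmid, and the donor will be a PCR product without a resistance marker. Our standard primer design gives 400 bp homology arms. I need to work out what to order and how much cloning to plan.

Plasmodium lacks canonical end joining, so cut parasites generally use the donor or die. That is probably why the edited share of survivors falls only gradually with distance. My arms will sit about 5 kb out, where I can expect roughly one parasite in seven edited with 400 bp arms, and half with 800 bp. I will therefore order primers for at least 800 bp before considering another guide, and plan on 8-12 clones. The evidence is thin, so I will count fluorescent parasites after recovery before fixing that number.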